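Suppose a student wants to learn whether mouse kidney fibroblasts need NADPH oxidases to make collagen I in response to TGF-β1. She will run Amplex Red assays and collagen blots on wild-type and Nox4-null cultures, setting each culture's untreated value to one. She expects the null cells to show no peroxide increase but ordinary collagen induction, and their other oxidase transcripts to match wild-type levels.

**Would this establish oxidase independence?**
No. In cultured human liver stellate cells, NOX4 knockout abolishes the peroxide increase but raises the baseline, and NOX1 maintains activation without being upregulated. Findings vary among labs, so she must test her kidney cells.

**How should she express the peroxide readings?**
She should compare H₂O₂ / (mg protein × hours) across genotypes, because setting vehicle to one erases baseline differences.

**Which experiment should come next?**
She should transiently silence each remaining detectable oxidase in both genotypes against scrambled siRNA, verify depletion, and report redundancy if only combined loss impairs induction.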